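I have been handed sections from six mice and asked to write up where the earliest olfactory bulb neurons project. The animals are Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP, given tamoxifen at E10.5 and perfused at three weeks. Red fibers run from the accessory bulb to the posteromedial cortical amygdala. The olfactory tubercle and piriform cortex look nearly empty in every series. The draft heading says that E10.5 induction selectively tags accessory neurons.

That heading claims that main bulb mitral cells were not tagged. To see an axon, though, I need both recombination and a reporter that works in that cell type. This reporter shows mitral axons poorly, so a mixed population would produce these very slides. Agreement among six mice is no help, since all six inherited the same transgene.

First, I need to know who recombines. I will use Tau-mGFP-nLacZ, which depends directly on Cre, and identify labeled nuclei across induction days.

Second, I will give our red reporter its best chance to show mitral axons by inducing at E12.5, the peak of mitral tagging. If it fails there, the empty targets at E10.5 tell me nothing. Transgene silencing could explain such a failure, but that cause is untested.

Third comes the cross I would fight hardest for: ROSA26-TRE-mGFP with the same drivers, dose and E10.5 injection. If main bulb projections appear, the heading has to go.

Fourth, I will count accessory, mitral and external tufted cells with each reporter. Density is labeled cells divided by layer length, and composition is the subtype count divided by all labeled cells. I want both because the little accessory bulb could be densely labeled yet supply a modest share. Membrane GFP tends to undercount accessory and external tufted cells, probably because bright fibers hide faint somata. The evidence on these biases is too thin to supply a correction factor.

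Fifth, I will trust whatever the reporters agree on. Where they differ, I will accept axons traceable to labeled bulb neurons and regard their absence in the other line as a likely detection failure. I must also inspect each target for labeled resident neurons whose processes could fool me.

For now I can write: "With TRE-tdTomato-sypGFP, axons were detected in accessory bulb targets. Other populations may also have been tagged."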